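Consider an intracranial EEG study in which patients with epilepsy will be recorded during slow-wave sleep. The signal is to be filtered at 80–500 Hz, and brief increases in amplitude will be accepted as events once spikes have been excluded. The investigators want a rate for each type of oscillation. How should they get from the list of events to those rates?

Find each event's spectral peak in the unfiltered signal, searching 60–500 Hz. This follows from how detections arise: filtered power equals original power multiplied by the filter's squared gain at each frequency. Crossing a threshold therefore shows only that enough power got through, leaving the original maximum undetermined. In such recordings, about a fifth of pooled detections peak below 80 Hz, even with steep filters. Labels must therefore come from the original signal. Begin by tallying low-peaking events as gamma when regular raw cycles exceed 12.5 ms, the peak survives baseline correction, and no distinct faster peak exists.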